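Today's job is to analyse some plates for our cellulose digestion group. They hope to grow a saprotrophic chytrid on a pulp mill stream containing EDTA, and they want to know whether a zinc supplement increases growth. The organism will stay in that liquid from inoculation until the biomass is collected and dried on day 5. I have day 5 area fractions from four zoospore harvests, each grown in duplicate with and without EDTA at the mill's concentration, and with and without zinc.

Could these images miss anything the group cares about? Coverage cannot separate killed spores from spores that are alive but stalled. That becomes a problem when someone asks whether a metal lets spores outlast a chelator and resume development. For that question, I would transfer all treatments to plain medium and compare them again roughly four days later.

This process, however, keeps the organism in EDTA until it is dried. A spore that stays stalled throughout contributes no more biomass than a dead one. Growth during exposure is exactly the outcome they need, so the existing endpoint is appropriate.

I will check that the outlined objects are cells and exclude any precipitate. Then I will subtract the EDTA-only area fraction from the EDTA-plus-zinc fraction. A beta mixed model with zinc, EDTA and their interaction, plus a random harvest effect, will give me a confidence interval. The zinc-only wells will reveal whether the supplement itself is harmful.

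A clearly positive difference supports supplementation. A narrow interval around zero means this dose offers little gain over their five-day run, and I will report it that way.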